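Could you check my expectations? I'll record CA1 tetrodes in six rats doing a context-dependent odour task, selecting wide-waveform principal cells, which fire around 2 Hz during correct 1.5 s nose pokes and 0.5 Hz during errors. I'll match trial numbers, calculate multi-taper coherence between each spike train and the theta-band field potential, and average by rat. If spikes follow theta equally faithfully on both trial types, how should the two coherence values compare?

That fourfold rate difference matters, because you'll have about three spikes per correct poke and fewer than one per error. Spike–field coherence depends on rate as well as locking, since sparser trains contain proportionally more random spiking noise. At these rates its magnitude scales roughly with the square root of rate, so I'd expect errors to give about half the correct-trial value, although the small-sample bias floor could narrow that gap. Matching trials doesn't match spikes, and averaging by rat preserves the difference. So correct trials should look more coherent even with identical locking. I'd repeatedly thin each cell's correct-trial spikes to its error count, or use pairwise phase consistency across trials.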